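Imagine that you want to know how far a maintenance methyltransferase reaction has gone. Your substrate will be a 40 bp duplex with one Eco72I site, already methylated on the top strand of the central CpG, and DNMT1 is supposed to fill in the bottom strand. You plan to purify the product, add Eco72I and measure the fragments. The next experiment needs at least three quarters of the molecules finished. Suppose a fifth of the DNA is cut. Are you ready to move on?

It is tempting to say that four fifths are finished. But ask what would happen if DNMT1 did nothing whatever. Give short duplexes 1.8 units of Eco72I per pmol for 16 hours at 37 °C, and those without methyl groups are all cut, while those with two are almost all spared. Those with one, on either strand, are cut in part, very roughly by half. Your starting material would already look partly finished!

So begin by annealing synthetic oligonucleotides into four standards with your substrate's flanking sequence: no methyl group, top only, bottom only, and both. Digest them under the conditions I just gave, next to your product and an unmethylated copy of the substrate. Keep the units per site and the time equal throughout. Separate the strands on a 20% polyacrylamide gel with 8 M urea.

Would you prefer a native gel? Then first run the standards on both types. Whether the partial cutting reflects nicks or double-strand breaks is unsettled, and a nicked duplex holds together without urea. If fragments appear only with urea, stay with urea.

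Next, make sure that the unmethylated DNA is cut to completion, and measure the fraction of the singly methylated standard that is cut. Call it h. Where DNA has an MspJI site, cutting by that enzyme at 0.45 units per pmol confirms methylation, but it won't tell you that the second strand has been filled in.

Now for the arithmetic. Your cut fraction is approximately C = N + hH, where N is the unmethylated share and H the hemimethylated share. The unfinished total thus lies between C and C/h. Here every molecule starts with one methyl group, so N is zero and you are at the upper end. If your top-only standard gave an h of 0.4, then 0.20 divided by 0.4 would leave half the molecules unfinished. You can tolerate a quarter, so you methylate again and move on only when C/h is down to 0.25.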